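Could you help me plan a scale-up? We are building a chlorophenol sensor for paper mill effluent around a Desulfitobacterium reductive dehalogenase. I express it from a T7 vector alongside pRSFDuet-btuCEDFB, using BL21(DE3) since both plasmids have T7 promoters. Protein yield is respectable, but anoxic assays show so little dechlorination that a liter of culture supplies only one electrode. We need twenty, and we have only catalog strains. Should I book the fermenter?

Plenty of protein with little turnover can arise when cells make the chain but fail to finish the enzyme. Yours must fold and acquire cobalamin and two [4Fe-4S] clusters, and rapid T7 synthesis may outpace those steps. A fermenter could just multiply the inactive material.

First, change the host and promoter. Put the dehalogenase under trc, which the cell's own polymerase reads, and transform DH5α. Although sold for cloning, it can deliver several times the activity of BL21(DE3).

Second, bring your uptake plasmid along. Its T7 promoters do not tie you to a DE3 strain. DH5α is useful without it, but expect only about half the activity and cobalt loading. Stray transcription from many copies may provide enough transporter, though that has not been demonstrated. An arabinose-driven replacement is not necessarily better.

Third, grow small aerobic cultures in rich medium. Add hydroxocobalamin to 1 µM when OD600 is 0.4–0.6. When it reaches 0.8–1.0, cool the cultures, purge with nitrogen, and supplement with iron and cysteine. Induce at 15 °C overnight with 1 mM IPTG, and keep oxygen out from then on, including during electrode coating.

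Fourth, verify the choice, because this advice rests on very few enzymes. Run identical plasmids in both strains, and compare the helper against empty pRSFDuet. Use a known chlorophenol substrate with titanium(III) citrate and methyl viologen, and choose whichever culture makes the most product from equal amounts of cells.

Fifth, purify and measure the cofactors. A complete molecule holds one cobalt, eight irons and eight acid-labile sulfides. Divide specific activity by the molar ratio of cobalt to enzyme. If the answer is similar across preparations, loading probably explains their differences.

Finally, recalculate the volume needed for twenty electrodes. Before booking anything, ask whether you can borrow a strain engineered for iron-sulfur assembly, which could improve matters considerably further.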